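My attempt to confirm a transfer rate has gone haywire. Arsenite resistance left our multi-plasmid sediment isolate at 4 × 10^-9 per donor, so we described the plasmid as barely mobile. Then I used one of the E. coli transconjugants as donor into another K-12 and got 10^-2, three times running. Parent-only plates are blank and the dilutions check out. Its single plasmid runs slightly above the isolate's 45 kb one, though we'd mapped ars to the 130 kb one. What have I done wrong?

Probably nothing. Both rates may be right, because you are likely measuring different plasmids. My bet is that ars transposed from the 130 kb plasmid onto the 45 kb one, which is conjugative. The first mating required that rare jump plus transfer, while the second measured the enlarged plasmid transferring on its own. A full cointegrate would be far bigger than your band.

The quickest check is PCR on the transconjugant for ars and for backbone markers from each plasmid. Finding ars with only the 45 kb backbone supports the jump. Then get long reads of the isolate and transconjugant, looking for an insertion with transposon ends and a short target duplication. Include independent first-round transconjugants if you have them, since different insertion sites would show separate events. Comparing restriction digests is a cheaper fallback.

If the backbone comes from the 130 kb plasmid instead, you have a deletion derivative, perhaps derepressed for transfer. Matings between K-12 strains also remove restriction and species barriers, which could explain part of the increase. To gauge that, mark the native 45 kb plasmid and measure its transfer from the isolate. Dividing your first rate by that one gives a rough frequency for the jump.

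Freeze the original transconjugants now, and revisit “barely mobile”. Your first figure describes how rarely resistance left that isolate, and the 130 kb plasmid may never have transferred at all. With transfer this rare, though, another recipient might recover other products, such as fusions. That doesn't hold everywhere, so before calling this the only route, check by mating the isolate with two or three recipient lineages and running the same PCRs.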